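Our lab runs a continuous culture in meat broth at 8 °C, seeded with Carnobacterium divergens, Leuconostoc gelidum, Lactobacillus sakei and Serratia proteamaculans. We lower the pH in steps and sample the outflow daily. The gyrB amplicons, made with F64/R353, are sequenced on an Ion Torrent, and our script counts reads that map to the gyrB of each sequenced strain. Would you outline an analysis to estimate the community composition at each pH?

Change the mapping reference before you estimate anything. Your primers amplify the paralogue parE in the three Firmicutes, and this happens during PCR, whichever sequencer follows. Your script would discard roughly 70–95% of Carnobacterium reads and 60–90% of Leuconostoc reads, against about 30% for L. sakei and none for Serratia. The last two would look too competitive.

1. Take the gyrB and parE amplicon regions from your genomes, label each by gene and species, and map to them all at once.
2. For every outflow sample, add each species' gyrB and parE counts and divide by the combined count across species. Leave the sums unhalved, even though two genes contribute.
3. Follow parE / (gyrB + parE) for each species over time. It should be fairly stable, so examine large jumps for sparse reads or wrong assignments.
4. Sequence a known mixture of the four strains, since shares can change with PCR conditions, and check several days by species-specific qPCR.

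Report the compositions as semiquantitative, bearing in mind that Leuconostoc can remain underrepresented after pooling.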